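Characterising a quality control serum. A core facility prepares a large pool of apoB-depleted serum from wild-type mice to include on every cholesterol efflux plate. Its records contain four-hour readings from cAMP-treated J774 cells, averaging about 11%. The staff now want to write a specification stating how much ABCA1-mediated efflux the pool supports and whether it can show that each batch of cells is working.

A provisional specification should assign about one percentage point to ABCA1, with a plausible range of zero to two. Roughly nine tenths of the reading comes from other routes. Human serum supports a substantial ABCA1 share, but borrowing even a figure of one third would probably exaggerate the mouse value severalfold.

The evidence for this range is narrow, so measure the pool directly. Incubate labelled cells for 16-18 hours with or without 0.3 mM cpt-cAMP, then expose at least three wells of each to 2.8% depleted serum for four hours. Express medium counts as a percentage of medium plus cell counts, and remove each condition's serum-free blank. The treated mean minus the untreated mean estimates the ABCA1 component. Its standard error is sqrt(s1²/n1 + s2²/n2), where s is the standard deviation and n is the well count.

Such a pool makes a poor induction control, since cells that never responded would still give about 10%. For that purpose, include lipid-free apoA-I and look for a severalfold rise with cAMP.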